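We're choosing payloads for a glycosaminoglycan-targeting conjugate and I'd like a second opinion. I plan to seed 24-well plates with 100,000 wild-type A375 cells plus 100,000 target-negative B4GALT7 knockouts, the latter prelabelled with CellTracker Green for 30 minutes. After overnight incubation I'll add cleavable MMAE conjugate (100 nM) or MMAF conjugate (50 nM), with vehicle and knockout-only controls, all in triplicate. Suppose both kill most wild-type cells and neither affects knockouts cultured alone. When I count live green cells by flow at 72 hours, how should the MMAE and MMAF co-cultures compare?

Since neither conjugate harms knockouts alone, any loss of green cells in co-culture should depend on payload processed by their wild-type neighbours. Released MMAE is membrane-permeable, so it can leave those cells and enter the knockouts. MMAF has a charged C-terminal carboxylate and crosses membranes poorly, even after release from dying cells.

The unequal doses could matter if MMAF were simply underdosed, but both conjugates kill most wild-type cells, and a twofold difference is small beside the permeability gap. CellTracker will dim over roughly three or four divisions, but normally remains distinguishable from unlabelled cells over that period. Compare absolute live green counts, because their percentage will rise whenever wild-type cells die.

You should find clearly fewer live green cells with MMAE, reflecting bystander killing, with the size of the drop depending on how much payload is released. With MMAF, counts should stay near the vehicle co-culture level, or somewhat above it as the dying wild-type cells free up space.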